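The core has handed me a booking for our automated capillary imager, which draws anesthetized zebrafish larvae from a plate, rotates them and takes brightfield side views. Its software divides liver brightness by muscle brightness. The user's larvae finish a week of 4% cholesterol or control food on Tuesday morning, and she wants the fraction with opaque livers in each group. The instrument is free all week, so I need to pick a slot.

Thursday morning is the slot to take, with both groups in clean water and unfed from Tuesday. No camera can detect opacity that hasn't developed yet, and it takes about 48 hours of fasting to become consistent. On Tuesday I could miss a third of responders, and on Wednesday still about a quarter. Those estimates are loosely supported, so I'll image a few separately housed larvae on all three days to check her stock. I'll lock the optics, make sure fasted controls stay transparent, and put the fast's length in her report.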